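When an inhibitor influences two processes that feed one measurement, subtraction assigns both effects to the process on the label.

In honey testing, catalase is added to destroy peroxide, and the antibacterial activity lost is credited to peroxide. Catalase also weakens inhibition by methylglyoxal, another ingredient, for reasons still unsettled. The peroxide share can come out too high.

In cell biology, recycling by autophagy is gauged from fluorescent spots that accumulate under a drug. Lengthy treatment gives a strong signal, but can shift counts in cells that cannot perform autophagy, possibly through side effects. Any extra spots inflate the estimate.

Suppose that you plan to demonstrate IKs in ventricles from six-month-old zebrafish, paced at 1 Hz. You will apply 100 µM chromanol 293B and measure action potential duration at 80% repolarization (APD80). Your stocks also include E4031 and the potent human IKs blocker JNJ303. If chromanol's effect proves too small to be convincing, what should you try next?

Switching to whichever drug gives more signal is tempting, but unintended actions add signal too.

| Field | Readout | Credited to | Other contributor |
|---|---|---|---|
| Honey | Growth delay | Peroxide | Methylglyoxal |
| Cells | Spots | Autophagy | Possible side effects |
| Heart | APD80 | IKs | Unknown |

JNJ303 would probably give you a convincing overestimate. At 10 µM it prolongs APD80 by about 16%, against chromanol's 10%, yet it barely blocks zebrafish Kv7.1/KCNE1 (IC50 above 100 µM). Its effect is probably off-target, and with no identified second target to control for, you must test for the marks of IKs itself.

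Keep chromanol, and include time-matched controls. Calculate APD80 − APD25 for each heart, expecting an increase of roughly 25 ms. Next, block IKr with 10 µM E4031 for 30 minutes, confirm a stable baseline, and add chromanol with E4031 still present. Prolongation should roughly double. Credit IKs only with both signs, neither of which JNJ303 detectably gives.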